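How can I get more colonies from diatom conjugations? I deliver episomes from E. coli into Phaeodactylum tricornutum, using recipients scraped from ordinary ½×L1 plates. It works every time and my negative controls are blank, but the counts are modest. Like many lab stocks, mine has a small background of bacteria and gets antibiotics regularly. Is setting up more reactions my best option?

Each colony arises from a diatom that received and kept an episome, so your count reflects both how many recipients you have and how receptive they are. You can roughly double each by raising them for four days on ½×L1 agar supplemented with 5% LB. More reactions would leave the yield per cell unchanged. People often save LB for the mating step to avoid feeding contaminants, but a small bacterial background does not cancel the gain. Just look for overgrowth before harvesting. This is not widely tested, so confirm it against your usual plates at matched diatom density.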